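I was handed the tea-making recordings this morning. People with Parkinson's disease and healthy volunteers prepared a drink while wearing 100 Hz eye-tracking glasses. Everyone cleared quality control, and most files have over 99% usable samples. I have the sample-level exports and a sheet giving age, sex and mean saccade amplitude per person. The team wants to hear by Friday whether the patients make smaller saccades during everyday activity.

A rushed answer could mistake poorer tracking for smaller saccades, since even rare gaps can clip them. I'll calculate everyone's percentage of invalid samples, check that the groups overlap, and fit `amplitude ~ group + age + sex` with and without continuous `percent_invalid`. What if the disease itself disrupts tracking? I still need the term, because a clipped saccade is mismeasured whatever caused the gap. I'll send both group estimates and the loss slope with confidence intervals. If the difference fades, it might be real, but I can't separate it from tracking quality.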